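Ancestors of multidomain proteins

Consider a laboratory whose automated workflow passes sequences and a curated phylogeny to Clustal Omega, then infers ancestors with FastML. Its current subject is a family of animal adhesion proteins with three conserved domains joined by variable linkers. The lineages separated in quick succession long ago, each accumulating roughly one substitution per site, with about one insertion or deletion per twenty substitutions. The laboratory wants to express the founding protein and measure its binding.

The most useful change is to replace the aligner with MAFFT E-INS-i, which suits proteins with several alignable domains and recovers very deep ancestors comparatively well. Giving Clustal Omega the right tree seems safe, but under these conditions it can improve shallower ancestors while degrading the root. PAGAN shares this unexplained weakness.

1. Run MAFFT with `--genafpair --maxiterate 1000`.
2. Align separately with PRANK, guided by the curated tree, which helps this program throughout.
3. Where Clustal Omega is compulsory, withhold the tree during alignment.
4. Leave all columns in place, and infer marginal ancestors on the curated tree, treating indels by likelihood.
5. Flag conflicting residues and unusually long ancestors. Reconstruction tolerates overalignment better than underalignment, in which homologous residues are scattered across extra columns.

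These rankings come from simulated proteins and may not transfer to every family. To test them, simulate on the curated tree, align each inferred root to the true one, and calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Score the root alone, since averaging over nodes conceals its failure.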